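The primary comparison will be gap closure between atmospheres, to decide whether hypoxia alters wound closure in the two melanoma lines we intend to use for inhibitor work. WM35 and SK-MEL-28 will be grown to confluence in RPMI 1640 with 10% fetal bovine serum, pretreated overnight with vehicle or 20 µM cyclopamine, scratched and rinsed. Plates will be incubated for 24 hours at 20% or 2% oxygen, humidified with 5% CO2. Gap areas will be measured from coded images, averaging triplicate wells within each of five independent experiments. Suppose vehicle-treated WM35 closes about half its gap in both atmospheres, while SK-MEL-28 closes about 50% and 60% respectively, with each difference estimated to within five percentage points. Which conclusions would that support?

Let's start with what the cells actually breathe, because if 2% oxygen were too mild, we could miss a response. Medium and polystyrene both carry dissolved oxygen into the incubator, but the medium loses most of it within a few hours and the plastic releases only a dwindling supply. Meanwhile, a confluent monolayer consumes oxygen, pulling its own level below that of the gas. We therefore expect most of the 24 hours to be spent in the range that stabilises HIF. To erase the contrast, equilibration would have to take most of the day, which is unlikely in ordinary wells, and the SK-MEL-28 shift also suggests that the exposure registers.

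Now we can ask whether anything else acts differently between atmospheres. Cyclopamine is absent from the wells we are comparing, and its vehicle is present on both sides. Matched CO2 sets the same starting pH in RPMI, and humidification limits evaporation. Extra lactate may acidify hypoxic wells somewhat, but that is part of the response to low oxygen. Scratching can scrape off matrix and rinsing removes debris and released factors, but both happen equally before the plates are separated. Serum supports division as well as movement, so growth could contribute to a ten-point difference. That limits claims about motility, but our question is about closure.

So we can conclude that 2% oxygen modestly increases SK-MEL-28 closure, by about ten percentage points, with a plausible range of five to fifteen, or about a fifth in relative terms. WM35 shows no change larger than about five points under these conditions, and half-open gaps left ample room to see one. The difference between the lines' responses is roughly ten points, give or take seven, which supports their behaving differently. We should give each line its own vehicle baseline in each atmosphere for the inhibitor work.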